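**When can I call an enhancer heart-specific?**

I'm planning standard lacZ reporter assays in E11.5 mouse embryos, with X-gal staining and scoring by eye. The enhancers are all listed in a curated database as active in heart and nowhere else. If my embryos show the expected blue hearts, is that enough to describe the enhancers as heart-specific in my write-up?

Check the liver first, because some enhancers with that listing also stain it. The evidence goes no further than expert viewing and unmeasured images of single embryos, so test your own. Score the livers specifically, blind to annotation. Fetal liver accessibility suggests where to start, though it's not a proven filter. Then paraffin-section a few negatives alongside known liver-positive and stained nontransgenic embryos, whose livers should be blue and unstained respectively. If reporter stain shows only in sections, section such embryos before claiming specificity. If both views agree, stick with whole mounts and always inspect the liver.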